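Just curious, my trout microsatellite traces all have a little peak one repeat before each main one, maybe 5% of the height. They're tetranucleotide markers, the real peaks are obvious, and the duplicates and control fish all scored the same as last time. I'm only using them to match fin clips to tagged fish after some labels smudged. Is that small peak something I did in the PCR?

No, that's ordinary stutter, and your PCR is fine. The polymerase occasionally slips while copying the repeat, leaving a little product that is one unit short, so four bases in your case. Around 5% is entirely typical for tetranucleotide markers, and you'll often see slightly more on the longer alleles.

With obvious main peaks and matching duplicates and controls, there's nothing to rerun or optimise. Score the main peaks as usual. If the software keeps labelling the little ones, a stutter filter of about 15% for the position one repeat below each allele should deal with them. In a heterozygote whose alleles are one repeat apart, the shorter allele will have the other's stutter sitting underneath it and may look a bit taller, but both real peaks will be far above stutter height.

For the smudged labels, just compare each clip's genotype across all the markers with those of the tagged fish, and check that only one fish fits. If they're hatchery siblings, two can occasionally share a profile on a small panel, and another marker or two will usually separate them. When you relabel, a slip of waterproof paper written in pencil and dropped inside the tube will survive the ethanol that takes marker pen off.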